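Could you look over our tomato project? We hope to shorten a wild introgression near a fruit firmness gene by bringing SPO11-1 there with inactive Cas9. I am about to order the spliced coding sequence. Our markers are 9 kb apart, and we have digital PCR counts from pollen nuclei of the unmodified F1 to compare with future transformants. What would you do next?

Order the genomic version too. In rice, intronless fusions can fail where intron-containing ones work, although tomato needs its own test. Advance only a construct that restores fertility to a spo11-1 null, compared with dCas9 alone.

Then rerun your F1 beside the transformants and a blend of both parents' pollen. The blend reveals false recombinants, which can rival real ones and mask an increase. Using recombinants per genotyped nucleus, calculate (transformant − blend)/(F1 − blend). Success is inconsistent between labs, so verify any gain in the next generation.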